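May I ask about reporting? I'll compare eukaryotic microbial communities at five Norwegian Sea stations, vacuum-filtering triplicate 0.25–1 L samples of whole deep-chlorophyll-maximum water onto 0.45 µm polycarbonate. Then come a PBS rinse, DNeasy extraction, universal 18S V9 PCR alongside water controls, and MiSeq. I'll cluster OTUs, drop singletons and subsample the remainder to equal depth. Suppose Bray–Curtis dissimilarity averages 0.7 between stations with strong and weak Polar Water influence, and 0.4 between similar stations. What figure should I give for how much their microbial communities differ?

I first need to work out whose DNA those dissimilarities describe. Whole water goes onto the filter, so it collects copepods, nauplii, eggs, appendicularians and animal fragments along with the protists. A PBS rinse won't remove them, and universal V9 primers amplify animals well. Nothing in the stated analysis excludes those sequences: they will survive singleton removal, and subsampling preserves their share.

Could that share be large enough to matter? In the Norwegian Sea, a litre from the chlorophyll maximum can easily contain a few small copepods or larvae, each carrying a great many ribosomal gene copies. They could plausibly supply tens of percent of the reads. If I take two identical protist communities and give one of them 50% animal reads, Bray–Curtis rises from zero to about 0.5. That exceeds the 0.3 gap here. Chance captures would inflate differences among similar stations, while zooplankton that track Polar Water could inflate the contrast between water masses. A shared dominant copepod could instead hide microbial differences, so I can't correct this by subtracting 0.4 from 0.7.

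I wouldn't give a microbial figure yet. The 0.7 and 0.4 describe total eukaryotic 18S reads. I would classify the OTUs against PR2 or SILVA, remove Metazoa and other non-target sequences, subsample again to equal depth and recalculate. Then I'd report the new between-group mean alongside the new within-group mean and the fraction of reads removed. If animal reads prove scarce, 0.7 against 0.4 will stand, but only that check can tell.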